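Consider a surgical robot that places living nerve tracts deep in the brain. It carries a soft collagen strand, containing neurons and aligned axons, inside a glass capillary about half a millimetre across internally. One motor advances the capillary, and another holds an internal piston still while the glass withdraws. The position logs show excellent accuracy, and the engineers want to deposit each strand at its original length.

Close the tip before it enters the brain. However precise the motors are, tissue can wedge into open glass and squash the strand before release starts. Slide a sterile sheath with a sealed, pre-slit end over the loaded capillary. Drive to depth, hold the glass rigid, and pull the sheath back until its end bursts. Now withdraw both over the unmoving piston. This idea has only modest support, from needles in rats, so confirm in gel that the seal tears without breaking the glass, and inspect strands immediately after implantation.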